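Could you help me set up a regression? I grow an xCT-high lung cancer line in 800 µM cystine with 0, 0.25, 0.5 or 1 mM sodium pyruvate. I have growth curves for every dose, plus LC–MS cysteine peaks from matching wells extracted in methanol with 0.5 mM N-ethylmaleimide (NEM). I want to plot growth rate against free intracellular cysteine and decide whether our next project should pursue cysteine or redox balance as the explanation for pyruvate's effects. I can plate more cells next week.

Replace your x-axis before fitting anything. Pyruvate holds cysteine reversibly as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC). As NEM consumes free cysteine, that adduct releases more, so your peaks represent both pools. You could get no relationship and abandon the correct explanation.

Use 1DC and 3GC instead. Living cells form these irreversible conjugates from free cysteine and, respectively, dihydroxyacetone phosphate and glyceraldehyde-3-phosphate.

1. At each dose, plate wells for plain extraction, NEM extraction and cell volume.
2. For standards, incubate 2.5 mM labelled cysteine with each triose phosphate separately (1 mM, one hour, 37°C). Quench with ten volumes of NEM solvent: 80% methanol, 0.5 mM NEM, 2 mM ammonium formate, pH 7.
3. Wash cells twice with ice-cold saline. Scrape each well of a six-well plate into 500 µL of **80% methanol without NEM**, using NEM solvent only for the total-cysteine wells.
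4. Spin at 17,000 × g for five minutes at 4°C. Vacuum-dry 350 µL, redissolve in 40 µL of 80% methanol per µL of cell volume, vortex and respin.
5. Reserve an aliquot for 2MTDC, since the standards carry NEM, then spike the remainder equally.
6. Run alkaline ZIC-pHILIC, following both conjugates ([M+H]⁺ 194.0482, 1DC first), 2MTDC ([M−H]⁻ 190.0180) and Cys–NEM ([M+H]⁺ 247.0747). Match retention and fragments to standards to exclude isomeric carboxyethylcysteine.
7. Divide each conjugate's area by its standard's, and plot growth against fold change from zero pyruvate.

Falling conjugates with rising 2MTDC and undiminished Cys–NEM support sequestration. Measure triose phosphates and spent-medium conjugates too, because altered glycolysis or export could mimic the fall.

Evidence for this readout is limited and indirect, so verify that it rises across 50–800 µM cystine and drops with 0.5 µM erastin. It accumulates over time and is only relative. Your plot can therefore support a cysteine explanation, but cannot establish causation or a threshold concentration.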